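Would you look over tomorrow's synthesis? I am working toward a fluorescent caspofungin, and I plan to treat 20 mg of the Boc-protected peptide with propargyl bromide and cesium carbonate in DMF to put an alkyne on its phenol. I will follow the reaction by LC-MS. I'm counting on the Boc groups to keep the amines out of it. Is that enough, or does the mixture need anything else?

Your plan is sound, and the Boc groups are the right precaution. They make the amines poor nucleophiles, so the deprotonated phenol can react with propargyl bromide without the amines competing.

There is a step where protecting this peptide may not be enough. In a copper-catalyzed click with fluorescein azide, Boc-protected propargyl caspofungin can give no triazole unless a ligand such as 2,2′-bipyridine is added. Labs get differing results there, so that reaction calls for bipyridine and a tiny comparison vial without it. Tomorrow's flask, however, contains only a base and an alkylating agent with your peptide. It has no copper catalyst for a ligand to help.

Dissolve the peptide in dry DMF, add the cesium carbonate and then the propargyl bromide, and stir under your usual alkylation conditions. Watch by LC-MS for a gain of 38 Da, which corresponds to one propargyl group. Stop when the starting material is largely gone, before further alkylation builds up, and purify the product. Go ahead with the reagents you listed.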